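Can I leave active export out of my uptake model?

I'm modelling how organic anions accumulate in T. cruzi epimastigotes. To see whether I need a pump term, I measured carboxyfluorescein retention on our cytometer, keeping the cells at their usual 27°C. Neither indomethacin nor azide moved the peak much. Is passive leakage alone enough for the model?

Don't drop the term yet. At 27°C, a working pump can look absent, probably because uninhibited cells export too slowly to separate from blocked ones. Repeat with 30 minutes each of loading and efflux at 37°C, where the responding fraction can be several times larger. Use about 600 µM indomethacin, 7.5 mM probenecid, or an hour's pretreatment with 40 mM azide in glucose-free PBS, each with matched controls. Extra retention in viable, equally loaded cells supports keeping the term. Run 27°C tubes alongside, and use those to model behaviour at insect temperature.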